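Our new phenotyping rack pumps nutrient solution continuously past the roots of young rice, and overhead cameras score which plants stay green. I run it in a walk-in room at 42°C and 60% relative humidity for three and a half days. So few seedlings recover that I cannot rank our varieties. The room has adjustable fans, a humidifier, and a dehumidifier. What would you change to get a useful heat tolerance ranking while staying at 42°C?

Most people would first dry the air and turn up the fans to cool the leaves. That will probably kill more seedlings. Your room already imposes a vapor pressure deficit of about 3.3 kPa, and over several days shoots can lose water faster than roots absorb it, however much solution flows past.

Use the humidifier instead. Run every variety near saturation as well as at 60%, keeping temperature, light, and airflow matched. Expect better survival in humid air despite weaker evaporative cooling. Pilot durations around three and four days, going shorter if everything still dies. Then do three independent runs with about 50 seedlings per group, scoring after ten days of recovery.

Report both rankings. A lead that shrinks near saturation points to water retention, while a lead that persists suggests other protection.

This expectation rests on one cultivar and its mutant, so track leaf temperature and water content on your rack. If plants at 60% are no hotter but are drier and die more often, dehydration is the likely cause.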